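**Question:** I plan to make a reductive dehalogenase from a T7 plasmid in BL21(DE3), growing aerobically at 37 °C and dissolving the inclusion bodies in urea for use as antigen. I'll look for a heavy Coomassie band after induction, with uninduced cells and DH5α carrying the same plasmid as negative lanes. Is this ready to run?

**Best answer:** Oxygen damage to the clusters is irrelevant, since you are unfolding the protein anyway.

You are treating an undriven gene as silent, which misleads when a little expression has a large effect. A high-copy, T7-driven B12 uptake plasmid can roughly double dehalogenase activity in DH5α without T7 polymerase, possibly because a little transporter imports plenty of vitamin. For active enzyme, that helper with a trc construct in DH5α would be my starting point.

Your readout, however, is bulk protein. Nothing magnifies a trace into a heavy Coomassie band, and denatured antigen needs no cofactors. Use T7 in BL21(DE3), keep your negative lanes, and run it as written.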